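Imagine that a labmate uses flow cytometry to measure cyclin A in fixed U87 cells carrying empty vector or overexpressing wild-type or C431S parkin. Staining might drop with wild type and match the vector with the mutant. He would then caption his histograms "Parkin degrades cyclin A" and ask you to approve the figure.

The caption goes too far. C431S also impairs repression of cyclin A mRNA in these cells, so restored fluorescence cannot establish degradation. Have him measure the transcript in all three populations. If the mutant represses less, he should compare parkin bearing an N-terminal nuclear export signal with wild type titrated down to that fusion's lower level. Expect the fusion to lower neither cyclin A mRNA nor protein. If matched wild type lowers both, he should pursue transcription. For now, change the caption to "Parkin lowers cyclin A protein."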